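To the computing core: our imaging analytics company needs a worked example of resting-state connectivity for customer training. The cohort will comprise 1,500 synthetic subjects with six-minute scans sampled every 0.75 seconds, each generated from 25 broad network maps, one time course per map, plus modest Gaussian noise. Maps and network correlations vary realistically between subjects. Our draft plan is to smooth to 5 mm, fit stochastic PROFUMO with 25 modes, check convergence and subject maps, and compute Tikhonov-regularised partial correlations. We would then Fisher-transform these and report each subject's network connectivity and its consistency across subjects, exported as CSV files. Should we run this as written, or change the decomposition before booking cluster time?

PROFUMO was designed for resting-state data that can be described as a modest number of spatial modes, each with one time course, with maps and correlations varying around group patterns. I can check those properties unusually directly here, because the generator is known. There are 25 broad maps, each has a single time course, subjects vary, and the noise is Gaussian. That is essentially the model being fitted.

Would a different dimensionality help? With real brains I might worry that 25 modes would merge subnetworks with distinct dynamics, but none are being generated, so extra modes would mostly split networks or absorb noise. Broad maps may overlap, which can bias connectivity when a method forces spatial independence. PROFUMO does not impose that, and its subject-specific maps help keep spatial variation from being mistaken for connectivity differences.

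Its temporal prior expects haemodynamically smooth signals, and the simulated spectrum is not specified. Still, with modest noise and many voxels informing each time course, the data should largely determine the estimates. Likewise, 5 mm smoothing could blur small structures together, but it is slight relative to broad networks.

Six minutes at 0.75 seconds gives 480 volumes for a 25 by 25 covariance matrix. Autocorrelation will reduce the effective sample size, so individual edges will be somewhat noisy, but this is the ordinary setting for Tikhonov regularisation. Some shrinkage is acceptable in a training example reporting connectivity and its consistency, and the Fisher transform is a reasonable summary scale. Stochastic fitting makes 1,500 subjects manageable, while the planned convergence and map checks should expose a failed fit.

Run it as written and book the cluster time. I am confident that stochastic PROFUMO with 25 modes suits these data, and I see no reason to change the decomposition.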